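Routine heating can remove the fragile part of a sample while leaving plenty of normal-looking material. In methylation sequencing, separating long DNA strands at the standard 85°C gives less library than a cooler treatment with more formamide. Heat probably breaks some strands, but the survivors amplify, so the preparation seems to work.

Similarly, serum heated to 56°C still supports cultured cells, but less of their secreted signal Wnt3a ends up bound to the serum carrier afamin. The carrier is probably damaged, although nothing about the medium looks amiss.

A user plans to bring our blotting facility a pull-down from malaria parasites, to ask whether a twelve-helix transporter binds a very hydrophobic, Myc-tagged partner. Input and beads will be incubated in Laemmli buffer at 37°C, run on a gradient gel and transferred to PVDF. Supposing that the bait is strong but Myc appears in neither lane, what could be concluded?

The bait, like the surviving DNA, would show only that something withstood preparation. The partner could be the vulnerable component, as afamin seems to be. Reporting it as unexpressed or unbound could therefore bury a real interaction.

Although 37°C is the accepted mild treatment, it can erase the band of a very hydrophobic protein while other multipass proteins remain visible. The evidence is limited, and aggregation is only the probable explanation.

We ask users to include a room-temperature aliquot from the outset. Digest the input with DNase I before adding SDS. Bring input and beads to 1× Laemmli buffer, split each, and compare 45 minutes at room temperature and at 37°C, with untagged controls and a long exposure. If everything has already been warmed, record the partner as unconfirmed and repeat at room temperature from a fresh pellet.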